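In highly motile stallion sperm in a capacitation-type medium (Hanks' solution with lactate, pyruvate and 7 mg/mL albumin), flow cytometry with live propidium iodide staining puts viability roughly 20–30 percentage points below total motility. Swimming sperm are alive, so this undercounts living cells. It can even make the calcium ionophore A23187, which reduces motility, appear to improve viability.

The likely explanation is that live, motile sperm preferentially clump and are excluded when analysis selects single cells.

For such samples, stain with a fixable dye, fix and disperse. This shrinks the deficit to a few points or less.

1. Stain one million sperm in 1 mL of Dulbecco's phosphate-buffered saline (DPBS) containing calcium and magnesium. Use 1 µL of LIVE/DEAD fixable red dye (one vial in 50 µL DMSO) for 30 minutes at room temperature in darkness.
2. Fix in 2% paraformaldehyde. Wash by centrifugation in calcium- and magnesium-free DPBS with 2 mg/mL bovine serum albumin.
3. Resuspend in 200 µL of 1% Triton X for 10 minutes, then wash.
4. Resuspend in 133 µL of Accumax dissociation solution. Add 10 µL of the fluorescent lectin FITC-PSA for 10 minutes to label the acrosome, the sperm's enzyme-containing cap. Titrate this stain, since the nominal final concentration of 37.5 µg/mL is uncertain.
5. Add 200 µL of Accumax and acquire. Sperm dim for viability dye were membrane-intact. Use untreated and A23187-treated controls to identify sperm that have shed the cap (the acrosome reaction).

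After step 2, samples keep for 48 hours at 4 °C in darkness. A day in dye and fixative inflates acrosome reaction readings.

Live staining also gives higher total acrosome reaction readings in motile samples, though which method is right isn't established.

Adding 1 mM D-penicillamine does not prevent the viability deficit. Live staining remains suitable for viability in INRA96 milk extender, where the deficit is absent. It also suits counting live, acrosome-reacted sperm after immobilization by A23187, where the methods agree. Whether the bias affects other species, other capacitation-type media or incubations beyond two hours isn't established, so check first.

Measure motility and live-stained viability together on a highly motile control in your medium, and look for clumps under the microscope. If viability falls clearly below motility, use the steps above and recheck. If the gap persists, examine staining, instrument settings and the motility count. If there is no deficit but clumps are common, compare both methods before choosing. If there is no deficit and clumps are rare, keep live staining.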